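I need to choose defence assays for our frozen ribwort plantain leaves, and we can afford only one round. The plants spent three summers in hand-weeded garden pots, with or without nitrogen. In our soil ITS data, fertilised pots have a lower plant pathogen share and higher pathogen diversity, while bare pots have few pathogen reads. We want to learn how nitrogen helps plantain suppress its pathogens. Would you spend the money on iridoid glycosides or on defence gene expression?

Hold the order until you know that the signal concerns plantain. Both assays assume it does, yet the guild total includes parasites of any plant, including moss left behind by weeding. Bare pots cannot settle this, because their surfaces may suit moss less well.

Rank the sequence variants by their difference in mean share between nitrogen treatments, divided by the guild's difference. Confirm the names at the top and look up their hosts in the literature. Then rerun both models, first omitting the leading variant and next omitting every specialist on other hosts. Compare effect sizes across the versions. Your diversity result needs this too, since a decline in one dominant fungus raises evenness by itself.

Let the outcome direct the budget. If plausible plantain pathogens carry the response, defence assays are worth running. If it vanishes with a fungus known from moss, you have no clear change in plantain's pathogen pressure to explain. In that event, check old photographs for moss cover and sequence moss and plantain tissue separately, because soil reads cannot confirm a host.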